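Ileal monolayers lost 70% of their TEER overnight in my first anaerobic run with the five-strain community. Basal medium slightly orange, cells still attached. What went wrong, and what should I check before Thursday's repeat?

My best bet is bacterial overgrowth, with acid loosening the junctions, although on a first run oxygen starvation is a close second. Orange medium fits either, and attached cells may still recover.

- Overgrowth is likely if the apical medium is cloudy or below about pH 6. Cut the inoculum 10- to 100-fold, reduce apical sugar, add 25 mM HEPES and refresh at six hours.
- Oxygen starvation would also hit sterile inserts. If the whole plate was anaerobic, supply basal oxygen or limit exposure to four to six hours.
- Bacterial broth and reducing agents can damage monolayers themselves, so wash the bacteria into a medium your cells tolerate.

Before Thursday, run sterile inserts overnight in the rig and the normal incubator, with your usual and co-culture apical media in each. Failure only in the rig implicates oxygen or gassing, failure in co-culture medium in both places implicates the medium, and no failure points to the bacteria. Include a cell-free well, since 10% CO2 alone can turn medium orange. If you kept the spent media, check apical pH and plate the basal side for breakthrough.

On Thursday, try 10^4, 10^5 and 10^6 CFU per 6.5 mm insert alongside sterile controls. Read TEER at 0, 4 and 8 hours and next morning, always at the same temperature. If even the lowest dose fails, use the last intact timepoint and test the strains singly. If your medium lacks bile, you could then try a few inoculated inserts with 2 to 4 mM conjugated bile salts (4:1 with lecithin), which can limit bacterial damage in duodenal cultures even when bile alone is toxic, though that may not hold for ileum.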